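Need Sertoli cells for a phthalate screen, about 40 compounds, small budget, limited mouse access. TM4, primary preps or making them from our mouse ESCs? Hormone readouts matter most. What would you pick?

I'd pick primary cells, since TM4 makes little inhibin B or AMH and ESC differentiation is too costly and variable for this. If you mean testosterone, though, you need a steroidogenic line such as H295R instead.

1. Range-find all 40 in TM4 for toxicity at 0.1 to 100 µM over 48 hours, keeping DMSO at 0.1%.
2. Pool testes from one or two litters at postnatal days 6 to 8 and seed 96-well plates at about 30,000 cells per well.
3. Test one or two nontoxic doses with FSH, measuring inhibin B and viability, then repeat hits in a fresh prep.

Use the active monoesters, such as MEHP, because cultures convert diesters poorly, and make stocks in glass. Price the ELISAs first, as they may cost more than the mice.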